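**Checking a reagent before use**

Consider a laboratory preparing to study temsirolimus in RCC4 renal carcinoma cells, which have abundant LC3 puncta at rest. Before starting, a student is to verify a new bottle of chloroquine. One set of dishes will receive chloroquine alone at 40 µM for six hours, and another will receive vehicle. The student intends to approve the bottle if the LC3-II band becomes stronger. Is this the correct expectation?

The expectation is correct. Requiring more LC3 can mislead when the compound under test is an mTOR inhibitor: in these very cells, 40 µM temsirolimus lowers puncta and LC3-II at 9 hours despite being active. The student's dishes, however, contain only chloroquine. This lysosome inhibitor obstructs the breakdown of LC3-II, which then accumulates. It raises LC3 even in renal carcinoma lines with a high resting level, and the reason for the fall with temsirolimus has no bearing on the test.

The ordinary procedure therefore applies. Harvest treated and vehicle dishes together, load equal amounts of protein, and measure LC3-II against a loading control at an unsaturated exposure. A blot is convenient for judging the size of the increase, since chloroquine can make every cell punctate and so push a count of positive cells to its ceiling. Loss of phospho-S6 is not required, because that is a test of mTOR inhibition.

If the band fails to strengthen, the student should check the dilution and repeat with fresh solution. If it rises clearly and reproducibly, the bottle should be approved.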